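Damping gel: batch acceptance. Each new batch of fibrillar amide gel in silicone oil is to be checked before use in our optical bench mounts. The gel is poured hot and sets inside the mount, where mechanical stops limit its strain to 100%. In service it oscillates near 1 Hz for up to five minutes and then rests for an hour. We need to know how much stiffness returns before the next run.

The customary test breaks a gel at a single strain above its crossover, which can greatly exaggerate healing when real use is harsher. Such gels can rebound almost fully from 100% but reach only about a tenth of their starting G′ after lengthy shear at 700%. Ours sets in place and the stops cap its strain at 100%, so one amplitude represents its working life.

1. Set duplicate samples on the plate, cooling them as in the mount, so that they resemble the working gel.
2. Sweep a spare sample at 1 Hz and choose a linear probe strain, so that measuring does not disturb rebuilding.
3. Record the initial G′, then apply 100% for five minutes and the probe strain for an hour, both at 1 Hz, to reproduce service.
4. Run four cycles to reveal accumulating loss. Watch the rim, because fracture or lost sample can lower the reading.
5. Calculate 100 × recovered G′ / initial G′ for every cycle, because a moving baseline hides gradual weakening.

Record the strain and timings, and judge the batch on this test alone.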